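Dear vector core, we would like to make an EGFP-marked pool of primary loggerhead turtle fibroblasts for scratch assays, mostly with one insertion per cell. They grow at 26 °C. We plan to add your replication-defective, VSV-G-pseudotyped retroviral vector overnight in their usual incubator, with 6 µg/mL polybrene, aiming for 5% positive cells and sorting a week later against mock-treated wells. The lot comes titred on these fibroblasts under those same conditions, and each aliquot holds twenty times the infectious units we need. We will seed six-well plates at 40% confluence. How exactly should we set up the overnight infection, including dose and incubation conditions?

Reptile cells at 26 °C make me wonder about slower entry, reverse transcription and promoter activity, and about whether enough cells divide for integration. A titre from warm mammalian cells could mislead badly. This lot, however, was titred on these fibroblasts under the same conditions, so those losses are already counted. I see no reason to warm the cells or spin the plates, and either change would make the titre less applicable.

For 5% positive cells, Poisson statistics give about 0.051 infectious units per cell, with roughly 97% of positives carrying one insertion. Uneven susceptibility could lower that somewhat, but single insertions should still dominate. The twentyfold surplus is simply spare material, since adding it all would give a multiplicity near one and multiple insertions in about 40% of positives. Mock wells given the same polybrene account for autofluorescence, and a week should make carried-over EGFP negligible.

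I am confident the usual setup will serve. Seed at 40% confluence the day before, and count a spare well at infection. Multiply that count by 0.051 and divide by the titre in units per mL to get the volume. For 100,000 cells, that means about 5,100 infectious units. Thaw the vector just before use, diluting it in medium if the volume is too small to pipette accurately.

Add that dose in complete medium with 6 µg/mL polybrene, using the same volume per well as in the titration, typically 1.5 to 2 mL. Give mock wells the identical mixture without vector. Rock gently and incubate overnight at 26 °C in the usual atmosphere, matching the titration time, typically about 16 hours, under your approved vector containment. Replace with fresh medium in the morning, passage as needed, and sort on day seven as planned.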